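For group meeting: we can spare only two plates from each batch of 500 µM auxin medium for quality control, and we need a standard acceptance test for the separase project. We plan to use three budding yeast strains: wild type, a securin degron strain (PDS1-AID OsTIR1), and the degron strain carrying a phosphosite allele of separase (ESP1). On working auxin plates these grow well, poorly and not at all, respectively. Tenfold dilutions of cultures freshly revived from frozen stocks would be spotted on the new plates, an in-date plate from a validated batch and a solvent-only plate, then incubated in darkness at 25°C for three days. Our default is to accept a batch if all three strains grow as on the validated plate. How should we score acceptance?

I need this test to tell me whether a new batch reproduces the phenotypes the separase project depends on. The likeliest failure is missing or degraded auxin. That would let both degron strains grow better than on the validated plate, so the default catches it. A toxic or badly made medium would impair wild type, so that is caught too.

What about a partly weakened batch? The ESP1 strain alone could mislead me, because it might stay dead at well below the intended dose. But the securin degron alone grows poorly, leaving room to see a shift either way across the dilutions. If degradation is saturated at 500 µM, a modest shortfall could still pass. That means I can't certify concentration, but such a batch would be delivering the biological effect we need.

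Could the strains fool me? Suppressors or loss of OsTIR1 function could allow growth on good auxin. Fresh revival limits that, and the same cultures go on the validated plate, where the fault would also show. A dead or underloaded culture could mimic auxin sensitivity, but the solvent-only plate would expose it.

Securin loss is more harmful at high temperature, so warm incubation could erase the distinction between poor growth and none. At 25°C I expect that distinction to hold, and the reference checks it on every run. Darkness limits auxin breakdown, and an in-date reference that must show the known pattern guards against a drifting standard. Two plates can't reveal every pouring defect, but they reasonably sample one mixed batch, and each holds all three strains.

None of this gives me a reason to change the default. At three days I'll compare the last dilution showing growth and the colony size, and accept the batch when both new plates match the validated plate, with wild type growing well, the degron poorly and the ESP1 degron strain not at all. A run whose control plates misbehave gives no verdict on the batch. We should go ahead as planned.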